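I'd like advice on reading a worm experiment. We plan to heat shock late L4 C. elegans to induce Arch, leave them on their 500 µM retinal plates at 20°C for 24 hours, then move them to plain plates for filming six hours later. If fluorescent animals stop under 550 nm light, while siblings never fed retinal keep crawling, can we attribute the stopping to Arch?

Your schedule removes a cofactor before the test, which can matter with an induced protein. If the free supply fades before the protein is built, the protein stays empty. That is probably why worms taken off retinal at heat shock show essentially no paralysis: free retinal seems to last only about 6 hours, and Arch needs about 12 to become fully effective.

That failure requires a gap between supply and protein, and you have none. Your worms eat retinal for a full day while Arch accumulates. Once loaded, it keeps working for at least another day without more, so six hours on plain plates is well within its range. Transfer and film as planned, and read stopping that is confined to the retinal-fed group as Arch silencing.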